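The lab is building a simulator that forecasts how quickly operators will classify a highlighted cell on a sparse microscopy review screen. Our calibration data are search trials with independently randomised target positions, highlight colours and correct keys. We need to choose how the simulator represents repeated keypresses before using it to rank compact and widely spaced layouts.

Choose the simulator's spatial rule from several trials of history, with a distance gradient among the candidates. Calibrating on consecutive trials alone can assign zero benefit to other positions even though older keypresses help there, which could distort the layout ranking.

1. Build eight lags from the unfiltered logs, so exclusions cannot shift them. Let R_k be +0.5 for the same key and −0.5 otherwise.

2. Estimate same-position and other-position benefits for all lags jointly, controlling for colour and position history. Examine lag one separately from a preset older window. Late transfer is sparsely documented, so its size must come from these operators.

3. Fit H = Σ R_k × λ^(k−1) × g(d_k) per operator, where λ is retention and d_k is target separation. Compare AIC with g constant, zero except at the same position, or exp(−d/σ). Only the last makes carryover depend on spacing.

4. Validate on withheld blocks before ranking layouts. The advantage over ignoring history may shrink by about half, and a gradient can overpredict immediate transfer while underpredicting later transfer.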